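What must a target do, besides exist, to be detected?

In BioID, it must accept a label. An enzyme fused to one protein attaches biotin to those around it, but certain neighbours are labelled poorly, possibly because few of their lysines are within reach. They can be mistaken for distant proteins.

In antibody staining of the copper pump ATP7A in fibroblasts, it must collect in one place. Protein scattered outside the Golgi is too dim to see and can be mistaken for degraded protein. In both cases, failure to cooperate with the method passes for absence.

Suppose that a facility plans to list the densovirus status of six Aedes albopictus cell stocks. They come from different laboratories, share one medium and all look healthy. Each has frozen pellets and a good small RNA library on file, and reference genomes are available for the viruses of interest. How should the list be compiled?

The files offer a shortcut, but one that relies on the cells to convert the target into a detectable form. Anything left unconverted goes uncounted.

| Method | Property sought | Added demand | False verdict |
|---|---|---|---|
| BioID | Proximity | Accepting biotin | Not a neighbour |
| Staining | Protein present | Golgi concentration | Degraded |
| Small RNA sequencing | Infection | Host processing | Virus-free |

The rows share a pattern rather than a mechanism, and they warn of a list with too few carriers.

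An Anopheles stock can be persistently infected with densovirus yet lack its small RNAs, even when another stock of the line makes them in quantity. Evidence in Aedes is thin, so suspect the same and check. Run PCR on DNA from each pellet, with two viral amplicons and a host control. Where piRNAs come from just one segment, amplify outside it, since an integrated fragment could also give a band. List stocks without viral reads as "undetermined" until their own direct test is complete.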